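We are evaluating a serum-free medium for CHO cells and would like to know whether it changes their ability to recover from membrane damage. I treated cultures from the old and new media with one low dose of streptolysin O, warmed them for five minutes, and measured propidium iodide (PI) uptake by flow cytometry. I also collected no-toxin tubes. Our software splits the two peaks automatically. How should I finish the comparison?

Move the gate down to the upper edge of each medium's no-toxin population, at about the 99th percentile of its live cells. Partly resealed cells may appear only as a shoulder or a slightly brighter dim peak. The automatic split would pass them as recovered and could flatter the poorer medium.

Next, repeat with less recovery time and more doses, because five minutes after a light injury may be enough even for slow cells. Bind 50–300 ng/ml toxin on ice for five minutes, give one to two minutes at 37 °C with calcium, chill, and only then stain for five minutes. Keep a five-minute recovery set too.

Without moving the gates, calculate incomplete resealing as 100 × (P − P₀)/(100 − P₀), with P the percentage above the gate and P₀ its no-toxin value. Overlay the histograms, concentrating on doses where old-medium cells just begin to fail. Medium could alter toxin sensitivity, so confirm comparable wounding without calcium. The benefit of this design has varied between labs, so see whether imaging attached cultures agrees.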